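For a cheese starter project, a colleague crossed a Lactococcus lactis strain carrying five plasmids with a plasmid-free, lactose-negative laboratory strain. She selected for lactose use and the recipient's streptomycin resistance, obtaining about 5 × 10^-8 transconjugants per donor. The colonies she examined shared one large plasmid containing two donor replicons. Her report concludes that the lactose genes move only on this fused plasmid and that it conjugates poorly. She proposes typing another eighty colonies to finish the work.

Neither conclusion is secure yet. When transfer is this infrequent, the receiving strain can shape which rearrangements turn up. Eighty more colonies could repeat her result while missing a route that another strain would expose. Close relatives are not necessarily equivalent, since even recA⁻ laboratory E. coli can differ. The effect is thinly documented and not seen consistently across labs, so she should test whether it applies to lactococci.

I recommend spreading those colonies over three counterselectable, lactose-negative lineages, each mated with portions of four independent donor cultures. She should score the lactose genes and all five replicons, compare digests with the donor's, and present each recipient separately. Disagreement would justify a fourth strain.

The claim of poor conjugation needs a second round. She should electroporate each product into the same plasmid-free host, then mate into a common recipient and the original one, using suitable counterselection. Much higher transfer would suggest that the fusion forms rarely but moves well once formed. No detectable transfer would point toward a helper left in the starter strain.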